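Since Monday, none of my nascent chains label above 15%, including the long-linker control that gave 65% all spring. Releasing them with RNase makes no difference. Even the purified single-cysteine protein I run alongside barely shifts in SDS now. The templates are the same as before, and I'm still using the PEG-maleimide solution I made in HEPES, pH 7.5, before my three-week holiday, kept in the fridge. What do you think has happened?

Your PEG-maleimide has almost certainly hydrolysed. At pH 7.5 the maleimide ring opens to a form that no longer reacts with thiols, and three weeks is plenty even in the fridge. The purified protein is the giveaway, because its failure in SDS has nothing to do with ribosomes or burial.

Make a fresh solution from powder, letting the bottle reach room temperature before opening. Compare old and new on your purified protein in SDS, at 1 to 2 mM for 30 to 60 minutes at room temperature. If only the new one gives a good shift, check that your long-linker control is back near 65% and repeat everything since Monday.

If both fail, look for a competing reductant in a shared buffer, since DTT, mercaptoethanol and TCEP all consume maleimide. Remake the buffer and check that it is around pH 7 to 7.5. Reduce and desalt the test protein just before retrying, in case its cysteine has oxidised too. If it still won't shift, moisture has probably got into the powder and you need a new bottle.

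From now on, dissolve the reagent just before use, or keep single-use aliquots in anhydrous DMSO at minus 20°C or below, and store the powder frozen with desiccant.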